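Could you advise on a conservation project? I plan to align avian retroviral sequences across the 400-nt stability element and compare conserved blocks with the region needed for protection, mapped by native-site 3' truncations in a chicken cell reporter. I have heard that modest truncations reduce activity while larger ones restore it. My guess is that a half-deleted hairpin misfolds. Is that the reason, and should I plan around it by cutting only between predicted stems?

The recovery is real, but misfolding remains a conjecture. One failing cut spares the entire hairpin sequence, and every cut also shifts the downstream junction and spacing, so avoiding stems is no guarantee. Instead, extend the series two or three cuts beyond the failures, removing the hairpin completely. Deletions of 133–153 nt stay active. Run replicates with full-length and no-element controls. Keep the flanks in your alignment, since the core alone fails at an upstream premature stop. For native-site function, compare conservation against the shortest active construct.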